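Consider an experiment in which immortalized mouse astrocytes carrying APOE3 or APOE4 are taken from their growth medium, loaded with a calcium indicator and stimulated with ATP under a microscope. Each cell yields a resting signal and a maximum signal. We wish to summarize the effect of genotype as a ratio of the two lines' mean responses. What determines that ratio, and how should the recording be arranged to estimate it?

Define the response as P = maximum − rest, and the ratio as R = P(APOE4)/P(APOE3). Each P reflects calcium entering the cell and calcium released from the endoplasmic reticulum.

In 10% fetal bovine serum, lipoproteins hold the APOE3 response down. Call that response a. The APOE4 response is about 2.5a, so R ≈ 2.5.

Now replace the medium with ordinary imaging saline. Entry and release both increase in APOE3 cells, and within 2-5 minutes their response is about 2.5a. The APOE4 response is unchanged, so R ≈ 2.5a/2.5a = 1.

Treating both lines identically would cancel a bath effect only if it scaled both responses equally. Here it changes the denominator alone, and replication cannot undo that.

It follows that withdrawal must be measured separately, using sister coverslips given 2-5 minutes in saline. Returning some to complete serum for five minutes restores the small denominator and provides a reversal control.

To estimate the genotype ratio, record a baseline and apply 100 µM ATP in DMEM with 10% serum, keeping that serum in every wash, the perfusate and the ATP solution.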